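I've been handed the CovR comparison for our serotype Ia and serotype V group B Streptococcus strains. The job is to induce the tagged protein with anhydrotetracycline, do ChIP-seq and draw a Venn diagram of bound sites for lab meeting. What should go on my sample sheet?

I'll induce each strain at both 50 and 200 ng/ml, since a low dose alone can make shared sites look unique. Passing the same cutoff in each strain at either dose means shared.

I also need Westerns for abundance and Phos-tag gels for phosphorylation. Phosphorylation differences can hide sites on either side, though a gap might instead reflect less protein or poorer recovery. Labs get differing results, so I'll check my pair before calling anything unique.

I'll replace the Venn counts with site-by-site enrichment plots, separating promoters from other sites.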